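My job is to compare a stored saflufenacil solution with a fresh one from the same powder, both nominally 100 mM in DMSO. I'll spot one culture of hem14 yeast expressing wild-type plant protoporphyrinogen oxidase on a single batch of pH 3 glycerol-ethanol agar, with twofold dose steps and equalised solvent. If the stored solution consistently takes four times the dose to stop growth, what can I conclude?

Variation between cultures would be the first suspect, but every plate gets the same one.

I am ranking two candidates under one condition, which can be unfair: a shared length of training DNA can hamper one gene-finding program and spare another. For that to happen, the candidates must prefer different conditions. Saflufenacil and carfentrazone do, and pH 3 would flatter the first while making the second look poor.

Both of my tubes, however, were made from saflufenacil. Whatever acidity does to the active molecule from one, it does equally to that from the other. I could take the result at face value: the stored solution has roughly a quarter of the activity, within the resolution of twofold steps. I'll run the comparison at pH 3 as planned, and replace the stock if it comes out that way.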